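Press growth gel onto contaminated copper and you may get hundreds of colonies where a swab gives almost none. Injured bacteria probably recover on the gel but die during swabbing and rinsing. On steel the methods nearly agree, so anyone who learned their relationship there will expect far too much from a copper swab.

Something similar happens with gene delivery vectors bearing the BaEV coat. Their potency on ordinary cells mostly reflects the better of two receptors. Use that figure for human cells with only the poorer one, and delivery falls far below prediction. In each case, a standard makes new material seem more like the old than it is.

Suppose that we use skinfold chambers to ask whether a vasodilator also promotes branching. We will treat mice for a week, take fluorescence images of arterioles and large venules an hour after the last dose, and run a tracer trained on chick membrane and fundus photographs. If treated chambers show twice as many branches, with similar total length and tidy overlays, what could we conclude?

Our standard is the tracer's experience of what vessels look like. Its training photographs stand where steel and ordinary cells stood, and dilation may push the treated vessels further from that experience. If it resolves them into the smaller vessels it knows, widening will be reported as branching. We couldn't yet claim a single new branch.

In chamber images this tool can draw a whole network within one thick vessel, perhaps because the width and texture are unfamiliar, and can count one junction several times. Those short connections barely add length. Counts can therefore reach about ten times a manual count while the length and the overlay both reassure you.

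Have one rater mark junctions in matching regions from both groups before viewing the overlays. Then examine the widest vessels first, for internal loops and duplicate markers. Calculate the automated-to-manual ratio for each group. A stable ratio could support a relative comparison, but if it is higher after treatment, base your conclusion on manual counts.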